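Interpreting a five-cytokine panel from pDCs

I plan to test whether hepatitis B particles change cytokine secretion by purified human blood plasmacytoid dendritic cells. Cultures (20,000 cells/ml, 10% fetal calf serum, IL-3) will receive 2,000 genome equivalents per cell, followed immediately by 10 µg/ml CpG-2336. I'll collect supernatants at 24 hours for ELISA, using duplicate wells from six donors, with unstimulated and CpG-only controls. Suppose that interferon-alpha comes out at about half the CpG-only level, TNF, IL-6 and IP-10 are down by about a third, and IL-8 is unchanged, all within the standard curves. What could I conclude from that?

Each donor supplies their own CpG-only reference, so the reductions can be assessed as paired comparisons, averaging duplicates and treating the sample size as six. With all readings inside the standard curves, the unchanged IL-8 is not an assay ceiling.

Could the particles simply be killing cells? Substantial early cell loss would tend to lower all five products together. Preserved IL-8 argues against that, although it is not a direct viability measurement. Nor are the particles likely to mop up the stimulus. Your dose is 40 million genome equivalents per ml, against roughly 10^15 CpG molecules per ml, leaving a large excess even with abundant subviral particles.

The pattern also makes biological sense. Interferon-alpha depends heavily on IRF7, whereas TNF and IL-6 depend more on NF-κB, so the effect extends beyond interferon alone. IP-10 is interferon-inducible, and its fall may partly follow from the lower interferon-alpha. Secreted cytokine levels do not identify the affected signalling step or the responsible component of the preparation.

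Provided the changes are consistent across donors, you could conclude that the hepatitis B particle preparation partially and selectively inhibits CpG-induced cytokine secretion by pDCs. It roughly halves interferon-alpha, reduces TNF, IL-6 and IP-10 by about a third, and has no detectable effect on IL-8.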